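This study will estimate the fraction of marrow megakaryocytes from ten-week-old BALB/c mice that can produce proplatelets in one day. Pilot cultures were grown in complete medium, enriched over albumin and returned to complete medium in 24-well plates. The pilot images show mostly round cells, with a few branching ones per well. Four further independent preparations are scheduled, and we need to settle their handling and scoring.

**Rationale.** Replating in serum probably limits the response. Proplatelets arise almost entirely in G1, where serum withdrawal appears to hold mature cells. Published experience is mixed, so we will verify the benefit locally.

**Allocation.** All cells will mature for four days in DMEM containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin, because earlier arrest could restrict polyploidization. Immediately after enrichment and a gentle serum-free wash, half will enter warm, serum-free DMEM and half complete medium. Thrombopoietin will be matched. The serum-free arm will omit hirudin, since starved marrow cells respond without this usual supplement. Spare wells will test adding it back.

**Primary outcome.** We will image hourly and calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes at 24 hours. Differences will be paired within each preparation.

**Quality checks.** We will record viability and absolute counts, because losing round cells inflates the percentage. Extensions must be beaded and tubulin-rich.

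**Decision.** We will adopt serum-free assay medium if both the number and percentage of producing cells rise consistently with acceptable viability.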